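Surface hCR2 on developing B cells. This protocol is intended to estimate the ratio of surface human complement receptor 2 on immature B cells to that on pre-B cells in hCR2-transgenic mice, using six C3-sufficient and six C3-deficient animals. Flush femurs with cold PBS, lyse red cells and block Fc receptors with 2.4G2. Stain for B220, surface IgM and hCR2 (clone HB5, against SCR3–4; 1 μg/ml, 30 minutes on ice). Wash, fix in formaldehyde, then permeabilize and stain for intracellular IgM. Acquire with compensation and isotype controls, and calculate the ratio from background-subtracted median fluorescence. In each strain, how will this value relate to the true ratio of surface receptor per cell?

I am measuring HB5 bound to intact cells, so the signal depends on receptor number and epitope access. My first thought is that C3 fragments could occupy hCR2 in C3-sufficient mice and hide it. To distort the ratio, they would have to block HB5 appreciably, and to different degrees at the two stages. But C3d and iC3b bind SCR1–2, whereas HB5 binds SCR3–4 and recognizes ligand-occupied receptor, so I expect little masking. Any C3-driven internalization would be a real loss of surface receptor, correctly reported.

Could intracellular receptor add signal? HB5 is applied on ice and washed away before fixation and permeabilization, so that pool should stay unlabeled. If there were no surface receptor, I would see roughly isotype-level fluorescence, with Fc binding already blocked. I also wonder whether 1 μg/ml saturates, but both populations share a tube and should reach similar fractional occupancy, which cancels in the ratio.

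I therefore expect the measured value to approximate the true immature-to-pre-B surface ratio in both strains, with no systematic C3-dependent bias. That assumes the usual gating, with distinguishable surface and intracellular IgM labels and B220-bright mature cells excluded, and a pre-B signal clearly above background.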